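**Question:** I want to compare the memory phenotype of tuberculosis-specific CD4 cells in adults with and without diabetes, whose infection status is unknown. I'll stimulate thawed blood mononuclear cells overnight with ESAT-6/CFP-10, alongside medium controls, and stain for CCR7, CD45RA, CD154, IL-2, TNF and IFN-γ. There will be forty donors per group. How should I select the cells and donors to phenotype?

**Best answer:** You're going to describe proportions within a selected population, so everything depends on what gets selected. Whatever enters a gate non-specifically contributes its own characteristics, and subtracting a control frequency doesn't correct those proportions.

CD154 is the tempting gate because it yields plenty of events. After overnight stimulation, though, it can have high background, and remain positive after subtraction in many people with a negative interferon-gamma release assay (IGRA). What that signal represents is unresolved. You could end up including unsensitised donors, then reporting a difference in unrelated T cells as an effect of diabetes on tuberculosis memory.

So don't admit donors on CD154 alone. Gate CD4 cells positive for any of IL-2, TNF or IFN-γ, and test stimulated against unstimulated counts for each person. One-sided Fisher's exact tests with Benjamini–Hochberg correction will serve. Keep donors who reach both a false discovery rate of 0.01 or less and at least three times their background.

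Not every lab sees the CD154 problem, so try both gates on IGRA-positive and IGRA-negative adults from your population, and check which tells them apart. Then analyse CCR7 and CD45RA within the cytokine-positive cells of responders only.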